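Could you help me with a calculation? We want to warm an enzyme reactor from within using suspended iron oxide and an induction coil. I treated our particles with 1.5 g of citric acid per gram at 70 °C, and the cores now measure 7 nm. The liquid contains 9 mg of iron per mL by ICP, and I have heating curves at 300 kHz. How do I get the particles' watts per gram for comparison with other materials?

Measure how much magnetic oxide remains first. Your treatment may have turned about half the iron into complexes and fragments that ICP detects but that contribute almost no heat.

Run a frozen aliquot of that liquid to 5 T in a magnetometer, subtract the diamagnetic background, and extrapolate the high-field line to zero field. That moment, divided by about 50 A·m²/kg for your core size, gives kilograms of magnetic oxide. Scale to the heated volume, convert to grams, and divide your heating power by it. Keep ICP to check what fraction of the iron is magnetic.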